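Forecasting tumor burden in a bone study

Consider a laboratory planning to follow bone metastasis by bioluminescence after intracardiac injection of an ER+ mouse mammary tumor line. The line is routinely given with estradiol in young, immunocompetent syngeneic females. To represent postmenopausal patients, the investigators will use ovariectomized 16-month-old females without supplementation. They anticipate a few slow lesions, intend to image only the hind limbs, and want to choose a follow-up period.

The forecast of a few slow lesions rests entirely on the line's hormone needs in young animals. Such needs do not always persist in old hosts. Some FGFR1-amplified human ER+ cells that estradiol drives in young mice colonize the brain and body of aged immunodeficient mice without supplementation, even after ovariectomy. Whether immunocompetent hosts allow this is unknown, which makes it worth checking here. Hind limb images alone could miss most of such disease.

The check is a pilot lasting three to four months, in aged and young ovariectomized mice given no estradiol. Head and body are imaged separately against tumor-free background. If the aged mice show more growth, their rates set the main study's size and duration. If the young match or exceed them, aging may be unnecessary for growth. If neither group develops disease, the cells are verified in young supplemented mice.

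Investigators who cannot run the pilot should plan for systemic disease, image the entire animal, and set humane endpoints for total burden from the start.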